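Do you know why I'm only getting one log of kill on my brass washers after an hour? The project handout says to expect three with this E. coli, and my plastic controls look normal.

My best bet is tarnish, oil or lacquer on the washers, which slows copper release.

- Scrub them bright with fine abrasive, wash with detergent, rinse, wipe with 70% ethanol and dry. Try a magnet too, since sticking means plated steel.
- Broth in the inoculum binds copper. Resuspend in the handout's diluent at its stated density.
- Broth-grown cells can be harder to kill than plate-grown ones, so follow the handout's growth method. This varies between labs and may differ on brass, so try both.
- A deep drop or cold bench also slows killing. Spread the drop thinly, away from the hole, at the stated temperature.

Compare polished and untreated washers with washed cells at one and two hours. If only the polished ones improve, it was the surface, and if both do, the inoculum. If neither does, your brass may contain less copper and simply need longer.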